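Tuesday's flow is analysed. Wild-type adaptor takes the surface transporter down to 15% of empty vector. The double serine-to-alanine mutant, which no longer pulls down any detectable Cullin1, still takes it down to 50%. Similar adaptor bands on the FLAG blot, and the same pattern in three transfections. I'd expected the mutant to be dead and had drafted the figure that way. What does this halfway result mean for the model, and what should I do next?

Your model survives, but the serines account for only part of the effect. Most likely the adaptor also has a Cullin1-independent activity, such as binding and trapping the transporter inside the cell. HIV Vpu is a precedent, as its double serine mutant loses βTrCP binding yet still partly antagonises tetherin. Alternatively, your mutant retains binding too weak to survive a pulldown, or recruits another ligase.

Next, run empty vector, wild type and mutant with and without 1 µM MLN4924 for about 12 to 16 hours, and with dominant-negative Cullin1 in parallel. Measure surface and total transporter, normalising within each treatment.

If wild type rises to about 50% and the mutant stays put, you have a Cullin1-independent component. If a gap persists despite effective inhibition, the serines may also bind another partner, such as a clathrin adaptor. If dominant-negative Cullin1 rescues the mutant, it is leaky, whereas rescue by MLN4924 alone suggests another cullin. Surface loss with preserved total protein points to trapping, which you can locate by immunofluorescence. If total protein still falls, test lysosomal disposal with 100 nM bafilomycin A1.

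Also titrate both plasmids over a tenfold range, because overexpression can exaggerate a weak activity and wild type may already be saturating.

Redraw the figure with all three replicates and say that the serines are required for detectable Cullin1 association and full downregulation.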